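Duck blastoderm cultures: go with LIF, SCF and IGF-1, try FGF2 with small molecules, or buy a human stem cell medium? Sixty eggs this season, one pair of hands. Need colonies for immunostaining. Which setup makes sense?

I'd use LIF, SCF and IGF-1 on inactivated mouse feeders, which has the best grounding in chicken work, though duck is less established. Try DMEM/F12 with 10% serum, 10 to 20 ng/mL LIF (chicken if available) and about 5 ng/mL each of SCF and IGF-1.

Spend ten eggs on practice, then run three batches of fifteen, keeping five spare. Pool two or three blastoderms per well on feeder-coated coverslips and fix at days 3 to 5, before passaging costs you colonies. Check your antibodies on fresh duck blastoderm first.

If the first batch differentiates, test 4 ng/mL FGF2 with the WNT inhibitors IWR-1 and XAV-939 alongside the second. Use STO feeders, since chicken cells in that medium tend to differentiate on primary mouse embryonic fibroblasts. Duck may differ, so pilot a few wells, and expect only short-term cultures. I'd only try human medium if you can borrow some or must avoid feeders.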